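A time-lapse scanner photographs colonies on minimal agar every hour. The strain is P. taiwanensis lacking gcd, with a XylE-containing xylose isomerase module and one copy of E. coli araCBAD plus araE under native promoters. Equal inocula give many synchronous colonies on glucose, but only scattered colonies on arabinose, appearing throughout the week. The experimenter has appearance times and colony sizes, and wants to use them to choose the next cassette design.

Assume roughly exponential growth. A founder that starts growing at time T, at rate μ, reaches a visible population N at

t = T + ln(N)/μ.

Similar founders should therefore appear together. If the construct inhibits growth, however, visible colonies may require a relieving mutation. Existing mutants start early, while new ones arise at random times. Colonies become scarce, T varies, and μ describes the mutants. Reading the delay as weak uptake could thus lead you to amplify the harmful component.

This model predicts that the improvement is inherited. Purify colonies from independent inocula and replate them beside the parent, using identical precultures. If they appear early and together, sequence their cassettes. Recurrent stops or frameshifts identify a gene to delete in the unevolved parent. Accept the explanation when that rebuild matches the isolates in both lag and rate in liquid culture.

Here, test araE before raising any expression. One natively regulated copy can impair this host, while araCBAD alone supports good growth. Laboratories do not all see the same outcome, so verify it with your own rebuild.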